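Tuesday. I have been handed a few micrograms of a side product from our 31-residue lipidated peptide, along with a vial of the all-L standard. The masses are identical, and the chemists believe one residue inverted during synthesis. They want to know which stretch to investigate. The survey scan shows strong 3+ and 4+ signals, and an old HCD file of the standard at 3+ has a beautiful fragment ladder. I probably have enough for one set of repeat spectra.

The natural first move is 3+, hoping that fewer mobile protons preserve stereochemical differences. But that ladder only proves sequence coverage, and 3+ can lose the site entirely. I'll spend my sample on 4+.

I'll express each doubly charged y ion as a fraction of all matched intensity, then subtract the standard's fraction. If y(n) gains most, beyond replicate scatter, I'll report about three residues covering 30 − n and 31 − n. Only central sites are likely to show, so no change clears nothing. The evidence is limited, so I'll request that epimer for confirmation.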